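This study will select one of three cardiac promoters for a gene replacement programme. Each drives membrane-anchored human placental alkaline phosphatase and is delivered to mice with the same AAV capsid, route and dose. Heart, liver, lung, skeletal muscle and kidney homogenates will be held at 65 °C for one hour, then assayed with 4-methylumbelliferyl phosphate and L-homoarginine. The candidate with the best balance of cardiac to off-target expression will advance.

Kidney readings will enter the ranking only once they are shown to reflect the reporter. Mouse kidney can keep substantial endogenous activity through heating and inhibition. Simply summing off-target readings would penalize every candidate and could let variation in renal background decide the winner. Evidence on this background is sparse, with its size and source enzyme unspecified, so we will measure it directly.

1. Several vehicle-treated mice of matching strain and sex will provide every organ, processed in the same runs as treated tissue. Neither buffer wells nor other organs will serve as the kidney baseline.

2. Part of each organ will be fixed and stained, whole and in sections, alongside vehicle tissue and a known positive. Further pieces will be frozen for RNA and DNA.

3. Slopes will be converted to enzyme amounts with placental phosphatase standards and normalized to protein. For each promoter and organ, we will report net activity = treated mean − vehicle mean, with a 95% confidence interval.

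4. Kidney will count against a candidate only when an excess over vehicle is confirmed by staining or reporter mRNA. Similarly high treated and vehicle values with negative staining will be classed as background and excluded, with the reason stated. Exclusion will not be presented as proof of silence, because weak expression could be concealed.

5. If controls or confirmation are unavailable, kidney will be recorded as unresolved and will not decide the selection. Signals in organs with low vehicle readings will still count.

6. Silent organs, especially liver, will undergo vector genome qPCR. Genomes without expression will support promoter restriction, while organs lacking genomes will be marked untested.

7. Candidates will be ranked by net cardiac activity relative to net off-target activity across the same set of interpretable organs. The choice will apply to this capsid, route and dose, and specificity will be retested if any of them changes.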